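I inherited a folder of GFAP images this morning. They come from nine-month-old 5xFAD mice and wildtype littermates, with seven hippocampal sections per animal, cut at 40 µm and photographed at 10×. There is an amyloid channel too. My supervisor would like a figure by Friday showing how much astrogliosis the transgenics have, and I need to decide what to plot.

My first thought is one bar per genotype for hippocampal GFAP coverage. But these mice have plaques. If astrocytes bunch around the deposits while the rest lose GFAP, the transgenic bar could come out shorter even with obvious focal gliosis.

So I need two readouts from a single mask, made at a fixed threshold. All positive pixels count toward total coverage. Only connected objects above a size cutoff count toward clustered coverage. I'll try 1400 µm² in Analyze Particles, see on a few pilot images whether it discards most solitary cells and spares the clusters, and then freeze it. For each readout I'll sum the area across a mouse's sections, divide by the summed outline area, and multiply by 100.

The figure will pair these readouts for whole hippocampus, dentate gyrus, CA, and stratum lacunosum-moleculare, because both measures and regions can diverge.

I shouldn't expect a particular direction, as published results differ. I'll look at overlays, rerun with nearby settings, and use the amyloid channel to see whether the clusters really sit on plaques.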